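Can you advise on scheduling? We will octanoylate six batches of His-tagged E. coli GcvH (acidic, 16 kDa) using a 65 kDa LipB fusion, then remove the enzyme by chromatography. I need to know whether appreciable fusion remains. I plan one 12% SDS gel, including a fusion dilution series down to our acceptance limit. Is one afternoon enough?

Missing a faint contaminant is the natural concern, but your dilution series will show whether the limit is visible.

You will be reading a gel containing a modified small acidic protein, and such proteins can run at odds with their mass. Indeed, octanoyl-GcvH moves below apo-GcvH, for unknown reasons, and can be mistaken for a fragment. That may well happen in your lanes, but it matters only if you interpret the GcvH bands. You are scoring a protein four times larger, far up the gel, against its own standard.

One afternoon will do. Load equal amounts of the six batches beside the dilutions, stain as usual, and pass each batch whose fusion band is weaker than the limit standard.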